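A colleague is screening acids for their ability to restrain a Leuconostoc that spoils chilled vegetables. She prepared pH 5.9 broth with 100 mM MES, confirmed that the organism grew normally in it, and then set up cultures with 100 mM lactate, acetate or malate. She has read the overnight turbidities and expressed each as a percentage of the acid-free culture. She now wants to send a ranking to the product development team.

The ranking so far applies only to broth containing 100 mM MES. Her preliminary check shows that MES is tolerated alone, but a tolerated buffer can still intensify an acid's effect or change its direction. An acid could therefore look useful here and disappoint in vegetables, which contain no MES. The limited evidence for such interactions concerns phosphate, so MES needs checking directly.

She should rerun all three acids and the control with 0, 10, 50 and 100 mM MES, using three independent cultures and sterile blanks. Every complete medium should be set to pH 5.9, with pH recorded at inoculation and after growth. She should calculate blank-corrected percentages against the control at each MES level, and fit turbidity to acid, MES and their interaction. Any salt controls belong in separate tubes, since salting every treatment might add inhibition.

She can send the ranking from the lowest MES level that limits drift to about 0.3 units if adjacent levels support it. If they conflict, the team needs each level's results alongside final pH.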